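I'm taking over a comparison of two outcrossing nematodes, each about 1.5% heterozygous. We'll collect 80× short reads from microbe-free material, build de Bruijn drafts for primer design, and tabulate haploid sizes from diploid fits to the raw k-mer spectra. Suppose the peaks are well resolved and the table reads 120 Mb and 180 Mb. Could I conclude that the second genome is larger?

A 50% excess in something containing two versions of each sequence makes me think of double counting. A heterozygous assembly can shatter and grow by just that much while shedding real sequence, probably because alleles end up on different contigs. If these were summed contig lengths, I would have to map the reads back and look for reduced depth and heterozygosity.

That inflation arises during assembly, though, and these numbers never pass through an assembler. A diploid k-mer model accounts for the half-depth peak from heterozygous sites, and deep, clean reads with distinct peaks are the conditions it is designed for. It's the very estimate that I would judge a draft against. I would report the second genome as about half again as large, with the usual uncertainty from the fits.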